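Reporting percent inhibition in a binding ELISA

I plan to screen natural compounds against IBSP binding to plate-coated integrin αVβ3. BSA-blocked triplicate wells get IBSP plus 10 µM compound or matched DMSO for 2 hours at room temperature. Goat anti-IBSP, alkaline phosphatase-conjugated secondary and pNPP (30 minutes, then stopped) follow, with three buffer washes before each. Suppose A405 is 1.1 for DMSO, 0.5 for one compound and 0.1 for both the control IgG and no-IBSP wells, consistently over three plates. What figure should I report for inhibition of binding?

I first need to separate specific signal from background. The no-IBSP and control IgG wells agree at 0.1, so specific binding gives 1.0 with DMSO and 0.4 with the compound.

Could the compound be inhibiting alkaline phosphatase instead of binding? Some natural products do inhibit it, and that would also lower the colour. But my compound is present only during the IBSP step. Six washes and the primary antibody incubation come before the enzyme arrives, and three more washes precede the substrate. Even at a rough tenfold dilution per wash, 10 µM falls to about 10 pM before the conjugate is added. A sticky compound could linger on the plastic or BSA, but it would have to survive those washes, then transfer to the enzyme and remove 60% of its activity. That seems unlikely. The same washing removes any free compound that might absorb at 405 nm, and such colour would raise the reading anyway.

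I would therefore report 60% inhibition of IBSP binding at 10 µM, relative to DMSO, calculated as 100 × [1 − (0.5 − 0.1)/(1.1 − 0.1)], with the spread across the three plates. Omitting the background subtraction would understate it at about 55%.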